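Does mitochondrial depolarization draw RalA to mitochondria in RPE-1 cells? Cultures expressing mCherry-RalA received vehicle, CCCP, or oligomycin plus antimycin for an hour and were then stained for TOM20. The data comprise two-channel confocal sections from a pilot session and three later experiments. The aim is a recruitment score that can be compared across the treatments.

Suppose RalA intensity starts at b everywhere. Vesicles gathering beside mitochondria, as Ral puncta tend to after CCCP, add a to the surrounding ring and nothing inside. Within-mask intensity stays at b, while the inside-to-ring ratio falls to b/(b + a). Recruitment reads as no change or as loss.

Geometry varies by drug, so inspect intensity profiles for each. Coincident peaks justify overlap. Offset peaks require scoring shared neighborhoods in every condition.

Make masks by median filtering, top-hat filtering and thresholding. Within a sliding square, let m, p and u count TOM20, RalA and union pixels. The factor min(m/p, p/m) rewards balanced areas, while (m + p)/(2u) runs from 0.5 for disjoint masks to 1 for identical ones. Their product therefore credits adjacency. Average it over squares containing both signals, fixing the square's size on pilot controls, and compare experiment means.

This lightly tested index cannot establish contact. Check it against threshold changes, and exclude crowding by comparing puncta distances with random placements in the same region.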